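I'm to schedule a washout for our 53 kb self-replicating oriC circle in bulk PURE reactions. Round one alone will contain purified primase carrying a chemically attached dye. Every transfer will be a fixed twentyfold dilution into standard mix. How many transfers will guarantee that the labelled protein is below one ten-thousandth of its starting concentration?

Newly expressed primase might seem to confuse matters, but it carries no dye.

Serial copying with pooled proteins does invite faster templates to take over. Smaller circles, probably from breakage and religation, may well appear after round two, and if I needed intact DNA I'd suppress them with 8% dextran. But they can only distort an answer that depends on what is being replicated.

Mine doesn't. The label can't be copied, and the dilution is fixed regardless of DNA yield, so it washes out equally whichever circles prevail. Three transfers give 8,000-fold dilution, which falls short, and four give 160,000-fold. Any degradation only lowers the level further. I'll schedule four transfers, making five rounds, in the standard mix.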